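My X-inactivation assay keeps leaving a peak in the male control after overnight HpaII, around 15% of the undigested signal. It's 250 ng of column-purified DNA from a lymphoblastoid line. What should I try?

Try male DNA from fresh blood alongside your control. Lymphoblastoid lines can acquire methylation in culture, so after an overnight digest my first suspect is real methylation, followed by incomplete cutting. One run should separate them:

1. Digest 250 ng of each DNA in 20 µl with 10 to 20 units of fresh HpaII, keeping glycerol at or below 5%. Add another 10 units for two hours the next morning.
2. Include mock and MspI digests of each, since MspI cuts the same site despite CpG methylation.
3. Amplify for about 26 to 28 cycles with a water blank. Overcycling lets the undigested signal plateau and exaggerates the residual peak.

If HpaII clears the blood DNA but only MspI clears the line, the line is methylated and you should change controls. If the line resists both enzymes, ethanol precipitate it to remove column carryover, or re-extract without hot elution, since denatured DNA amplifies but cuts poorly. If both now clear, the old enzyme or conditions were responsible. A peak in the blank means contamination, so replace the PCR reagents.

Aim for a residual below a few percent before scoring females. If those samples are also lymphoblastoid, use primary DNA where possible, because clonal drift in culture can itself create skewing.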